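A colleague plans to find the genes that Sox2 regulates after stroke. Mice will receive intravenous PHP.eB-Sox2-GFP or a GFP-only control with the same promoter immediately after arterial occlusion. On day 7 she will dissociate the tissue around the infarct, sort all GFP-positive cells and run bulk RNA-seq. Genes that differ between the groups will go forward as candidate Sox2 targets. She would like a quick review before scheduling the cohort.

The design assumes that the GFP gate collects the same kinds of cells in both groups, and a shared capsid and promoter do not ensure that. On this schedule, about half the cells labeled by GFP-only PHP.eB are endothelial, whereas NeuroD1-GFP labels mostly neurons and only about 1% of its labeled cells are endothelial. Should Sox2 do something similar, vascular genes would look strongly repressed and neuronal genes induced merely through a change in which cells were collected. More replicates would not remove that bias.

She should find out what Sox2-GFP labels before paying for libraries.

1. Give each vector to about three stroke mice, with the dose, route and injection time intended for sequencing. Give the control to healthy mice too, to show the contribution of injury.
2. On day 7, stain matched lesion regions for GFP, CD31, NeuN and Sox2. For each animal, calculate the fraction of green cells that are endothelial and the fraction that are neurons. This comparison matters most.
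3. If the mixtures differ, sort a defined cell type that both vectors label, and compare expression within it.
4. Set provisional pool sizes separately for each vector from its own pilot, and verify by cytometry that they deliver enough of that cell type.
5. Before describing endothelium as free of the cargo, consider isolating it without a GFP gate and assaying vector-derived Sox2 RNA. If vessels go dark because a cassette makes less GFP, rather than because vector has passed through them, the gate would discard cells that still express the cargo.

My recommendation is to schedule the three pilot groups now and hold the sequencing cohort until she can name a population that is recoverable from both arms.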